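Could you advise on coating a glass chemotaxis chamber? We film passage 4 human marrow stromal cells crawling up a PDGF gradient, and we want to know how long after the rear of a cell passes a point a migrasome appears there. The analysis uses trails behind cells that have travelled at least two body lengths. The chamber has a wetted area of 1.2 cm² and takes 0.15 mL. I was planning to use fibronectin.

Coat the chamber with fibronectin, as you planned. For 5 µg/cm², multiply 5 by 1.2 cm² and divide by 0.15 mL, which gives a 40 µg/mL solution.

That choice would need a second look if you wanted the most migrasomes per cell, whatever their origin. Stromal cells also make them by pulling back their edges while staying in place, so poly-L-lysine can yield more than a coating chosen for crawling. However, you analyse only trails behind cells that have travelled two body lengths. Extra migrasomes around stationary cells would add nothing to your measurement.

Seed sparsely enough that trails seldom cross, let the cells attach, and establish the gradient. Use a membrane label suitable for live imaging, and frame each field to keep the ground behind the cell in view. For each migrasome, subtract the time when the rear cleared its position from the time when the swelling first appeared. Confirm the identity of a subset with a marker such as TSPAN4, and summarise the delays separately for each independent experiment.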